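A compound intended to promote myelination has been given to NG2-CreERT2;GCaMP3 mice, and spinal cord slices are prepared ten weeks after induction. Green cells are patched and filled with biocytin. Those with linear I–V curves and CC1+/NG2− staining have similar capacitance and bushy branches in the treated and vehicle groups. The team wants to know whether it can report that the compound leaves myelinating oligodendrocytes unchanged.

First, relabel the recorded cells as "differentiating (putatively premyelinating) oligodendrocytes chosen by live fluorescence," and withhold the conclusion. Native GCaMP3 signal drops as oligodendrocytes mature, so any cell that the compound pushed into myelination may have slipped out of view. Both groups could then yield the same early stage. Neither CC1, a linear curve, nor a ten-week wait establishes maturity.

Next, test this explanation, because the evidence for dimming is qualitative and comes from cortex. Stain fixed cord sections with anti-GFP and for myelin basic protein (MBP). Finding sheath-bearing cells only after amplification suggests that patching missed them.

Then stage the existing fills. Incubate with MBP primary antibody for four nights in 1% Triton, and collect optical sections at about 0.3 µm intervals. Read them individually, as dense myelin creates false overlap in projections. Disregard negatives at depths where surrounding myelin is unstained. Reclassify any cell whose processes are continuous with MBP+ sheaths as myelinating.

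To answer the original question, repeat the recordings with a reporter verified to remain bright in mature cells.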